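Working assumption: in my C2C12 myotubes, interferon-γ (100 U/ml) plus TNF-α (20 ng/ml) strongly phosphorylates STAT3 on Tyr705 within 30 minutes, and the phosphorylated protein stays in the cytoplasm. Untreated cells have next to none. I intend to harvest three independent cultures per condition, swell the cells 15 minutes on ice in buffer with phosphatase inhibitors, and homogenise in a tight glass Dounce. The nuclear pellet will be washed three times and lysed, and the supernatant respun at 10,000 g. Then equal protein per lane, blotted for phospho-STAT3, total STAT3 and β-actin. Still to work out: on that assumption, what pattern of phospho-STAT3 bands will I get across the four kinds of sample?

I'll follow the phosphorylated protein from the dish to the blot. During swelling it could lose its phosphate, but ice and phosphatase inhibitors should preserve most of it, provided the mix includes a tyrosine phosphatase inhibitor such as vanadate. Douncing then releases it into the buffer. Some may be associated with membranes and be discarded in the 10,000 g pellet, but STAT3 is largely soluble, so I expect that loss to dim a strong band only modestly.

My main concern is what travels with the nuclei. Trapped supernatant could make cytoplasmic phospho-STAT3 look nuclear, but if each wash leaves roughly a tenth of the previous liquid, three washes leave about a thousandth. Unbroken myotube fragments would resist washing, although swelling and a tight pestle should open most of them, which I can confirm under the microscope. Myofibrils will also pellet, but they mainly add contractile protein and dilute the nuclear sample.

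Loading equal protein then overrepresents the nuclear fraction, probably by a few fold, because it holds less total protein. A carryover of one or two percent could therefore become a faint band. For the two treated lanes to look alike, I would need roughly a fifth of the phospho-STAT3 to remain in the pellet, which is unlikely after good lysis and three washes. Since β-actin occurs in both fractions, I would use GAPDH and a histone to check the separation.

On the stated assumption, I expect one strong phospho-STAT3 signal, at about 86 kDa and possibly with a weaker STAT3β band beneath it, in the treated cytoplasmic sample. The treated nuclear sample should show little or none, and both untreated fractions should be essentially blank. Total STAT3 should be mainly cytoplasmic and little changed by treatment, with β-actin similar between conditions within each fraction.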